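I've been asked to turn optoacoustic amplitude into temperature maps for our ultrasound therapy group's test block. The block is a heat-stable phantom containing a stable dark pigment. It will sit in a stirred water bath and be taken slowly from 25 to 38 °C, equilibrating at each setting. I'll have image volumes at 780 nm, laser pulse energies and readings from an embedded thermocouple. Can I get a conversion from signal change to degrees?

My first thought is whether amplitude could stop following temperature. That happens during focused ultrasound ablation of excised mouse brain, where the focal signal goes up and then down although energy is still arriving. Reports vary from lab to lab, so for an ablation I would check the traces against histology. Coagulation might cut off light to the core, or cavitation or mechanical disruption might be responsible, but the cause isn't settled.

This block, though, is heat-stable and will be warmed gently and evenly by water. Nothing will coagulate, cavitate or tear, and there is no focal hot spot. Whichever explanation is right for brain, it has nothing to act on here. The amplitude will change with the material's efficiency at converting absorbed light into pressure, which depends on temperature. An ordinary calibration is what I need.

1. I'll fix the block and probe in place, so that illumination and geometry stay constant.
2. I'll divide each frame by its pulse energy and reconstruct with the speed of sound appropriate to the bath temperature.
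3. At 25 °C, I'll average a region beside the thermocouple to get the reference amplitude, S₀.
4. At each later setting, I'll wait for the thermocouple to settle, measure the amplitude S in that region, and calculate y = (S − S₀)/S₀.
5. I'll fit y = k(T − 25), with T in °C, and look at the residuals to see that a straight line is adequate.
6. I'll convert the images using T = 25 + y/k, taking each voxel's own starting amplitude as its reference. The scatter about the fit will give me the calibration uncertainty.

The conversion will belong to this material over this temperature range. Within those bounds, I'll read amplitude as temperature in the standard way.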